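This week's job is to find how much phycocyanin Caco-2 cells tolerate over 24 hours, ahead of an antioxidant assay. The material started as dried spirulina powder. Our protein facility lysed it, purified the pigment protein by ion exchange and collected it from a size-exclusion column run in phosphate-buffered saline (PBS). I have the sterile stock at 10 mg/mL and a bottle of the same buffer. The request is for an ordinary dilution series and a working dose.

Dried algae make me think of growth-medium residues. When powder is homogenised straight into medium, these dissolve in the crude lysate and can exaggerate its toxicity, which is the reason for washing biomass before disruption. My sample, however, is a purified protein that came off a size-exclusion column in PBS. Cultivation salts and other small solutes have already been separated from it. The ordinary dilution series is right, and I'll go ahead with this stock.

1. I'll seed a 96-well plate and grow the cells to the state planned for the antioxidant assay.
2. I'll dilute the stock tenfold in culture medium for a top dose of 1 mg/mL. From there I'll make seven twofold dilutions in medium containing 10% PBS, so every well gets the same amount of buffer. Each concentration is 10 mg/mL divided by the total dilution factor.
3. I'll treat triplicate wells and include untreated cells, a 10% PBS vehicle control and detergent-killed cells. Cell-free wells at each dose will serve as blanks.
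4. After the full 24 hours, I'll look for rounding and detachment under the microscope.
5. Phycocyanin is coloured and fluorescent, so I'll replace the treatment with fresh medium before running an ATP viability assay, handling the blanks identically.
6. I'll calculate percentage viability as 100 × (treated signal − its blank) ÷ (vehicle signal − its blank). My limit will be the highest dose that keeps at least 90% viability with normal morphology, provided the lower doses pass too.
7. I'll repeat on two more passages, adding closer doses near any threshold.

Then I'll recommend about half that limit and confirm viability under the antioxidant assay's conditions. If every dose passes, I'll report tolerance up to 1 mg/mL, the highest tested. If viability falls with dose, I'll report that as the toxicity of this preparation.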